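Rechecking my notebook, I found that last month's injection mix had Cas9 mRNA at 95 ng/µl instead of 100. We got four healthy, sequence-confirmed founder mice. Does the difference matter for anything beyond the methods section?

No, it doesn't matter. A 5% difference is within the ordinary error of pipetting and RNA quantification, and Cas9 mRNA works in mouse zygotes across a far wider range than that. You wouldn't expect a detectable change in editing efficiency, mosaicism or toxicity, and four healthy, sequence-confirmed founders show that the mix did its job.

Report 95 ng/µl in the methods and add a dated note wherever you had recorded 100. There is nothing to repeat, and either concentration is fine next time.

Carry on with breeding the founders to wild types once they are six to eight weeks old. As with any founders, keep their lines separate and sequence the F1 carriers, because the germline can carry alleles that the biopsy missed.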